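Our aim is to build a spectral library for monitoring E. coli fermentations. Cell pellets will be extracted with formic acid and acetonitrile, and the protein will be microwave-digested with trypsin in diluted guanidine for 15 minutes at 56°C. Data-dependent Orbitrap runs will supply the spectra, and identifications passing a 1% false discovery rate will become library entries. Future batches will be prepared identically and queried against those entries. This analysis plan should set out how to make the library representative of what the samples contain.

The library can hold only what the initial search identifies, so we will settle the missed-cleavage limit before building it. This preparation leaves many peptides with three to five internal trypsin sites. At the default of two they are never scored, nothing in the output reveals their absence, and every later batch inherits the gap.

We will start at five, with a 6,000 Da ceiling and length and charge ranges that accommodate large peptides. Five typically doubles or triples the peptide count relative to two. That is known for MiCId searches of a large multispecies database, so we will verify it with our own software and database. Representative runs will be searched at two, three, four and five, with the false discovery rate held at 1% and nothing else altered. We will continue upward if counts keep growing.

We will also check that library export filters retain the long peptides. Protein coverage will be reported separately, since protein counts need not rise in proportion.

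A substantial peptide gain will commit the library to the higher limit. Level or lower counts will mean building it at two.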